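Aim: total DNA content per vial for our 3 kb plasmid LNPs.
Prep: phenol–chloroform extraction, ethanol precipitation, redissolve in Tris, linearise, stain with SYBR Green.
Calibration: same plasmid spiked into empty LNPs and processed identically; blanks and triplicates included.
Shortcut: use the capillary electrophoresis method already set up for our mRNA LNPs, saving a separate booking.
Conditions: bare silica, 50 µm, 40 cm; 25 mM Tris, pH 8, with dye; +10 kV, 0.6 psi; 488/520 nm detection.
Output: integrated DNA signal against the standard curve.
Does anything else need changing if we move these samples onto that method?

At pH 8, bare silica is negatively charged and drives electroosmotic flow towards the cathode. With +10 kV at the inlet, DNA migrates against that flow, so the first consideration is whether it reaches the detector. In dilute Tris, electroosmosis normally exceeds the opposing mobility of nucleic acids, and 0.6 psi across this capillary adds roughly 0.8 mm/s of forward flow. Long DNA and mRNA also have broadly similar free-solution mobilities, so conditions that deliver one should deliver the other.

Without a sieving polymer, the method will not resolve DNA by length. That would matter for an integrity assay, but total content needs only an integrated signal, and comigration is harmless. Supercoiled and relaxed plasmids can bind dye differently, but linearisation removes that difference before staining.

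Lipid could shield DNA from dye or coat the capillary wall if intact particles were injected. Here, phenol–chloroform extraction disrupts the particles and removes the lipid, while precipitation and redissolution in Tris remove most residual solvent. Extraction losses remain possible, particularly where ionisable lipid associates with DNA, but the standards contain the same plasmid and lipids and undergo the same treatment. Spiked DNA is not initially encapsulated, although that distinction should largely disappear once the organic solvent dissolves the particles. Any salt or enzyme carried over from the digest is likewise shared by standards and samples, so its effects on injection and migration are built into the curve.

Detection at 488/520 nm suits SYBR Green bound to double-stranded DNA, and dye in the running buffer limits signal loss through dissociation. The fluorescence per unit mass may differ from that of mRNA, but no mRNA response factor is being borrowed. The plasmid curve establishes the response and working range, the blanks reveal background, and the triplicates show precision.

Nothing else needs changing for a total-content measurement. Run the samples and their matched standards on the existing method.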